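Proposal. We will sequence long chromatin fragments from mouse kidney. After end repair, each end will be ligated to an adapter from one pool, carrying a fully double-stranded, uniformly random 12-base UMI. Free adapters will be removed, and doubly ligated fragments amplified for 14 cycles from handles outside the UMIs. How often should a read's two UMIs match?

Review. Having the same handle at both ends makes a strand self-complementary, so I considered whether one label might be a copy of the other. That probably happens when an end that has no label yet loops back and extends along its own strand. It would explain why single-adapter Tn5 libraries barcoded by droplet PCR show matching UMIs on most dual-barcode reads, which are normal and useful for correcting tag errors.

Here, however, both UMIs are attached by separate ligations before amplification starts. Every amplifiable strand already has its own label at each end, and folding cannot replace either one. The ordinary calculation therefore holds. Expect matches with probability 4^(−12), or about one molecule in 17 million, and treat the two UMIs as independent.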